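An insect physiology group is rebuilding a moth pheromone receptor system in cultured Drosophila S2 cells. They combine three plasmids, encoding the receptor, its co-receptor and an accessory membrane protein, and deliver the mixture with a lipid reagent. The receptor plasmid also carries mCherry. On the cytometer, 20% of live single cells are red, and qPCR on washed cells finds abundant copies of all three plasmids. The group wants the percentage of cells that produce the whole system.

**Question 1. Do the data establish that the answer is 20%?**

No. Red fluorescence vouches only for the receptor plasmid, and qPCR measures DNA, which can be plentiful in cells that express nothing. After premixed lipofection, only about half of expressing cells may detectably express all three plasmids. Adding DNA is unlikely to help.

**Question 2. What can be estimated meanwhile?**

Multiply the red fraction by c/[c + q(1−c)]. Here c is the share of expressing cells that are complete, and q is the share of partial cells that are red, which lies between 1/3 and 2/3 if the plasmids behave alike. Assuming c = 0.5 gives 12–15%. That assumption rests on limited evidence from one human line and needs checking in S2 cells.

**Question 3. How should the group measure it?**

They should put a distinct, bright reporter on every plasmid and compensate using single-plasmid transfections. Each threshold comes from a transfection omitting only that plasmid. They then count live singlets exceeding all three thresholds. Dividing by the number exceeding any threshold gives their own c.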